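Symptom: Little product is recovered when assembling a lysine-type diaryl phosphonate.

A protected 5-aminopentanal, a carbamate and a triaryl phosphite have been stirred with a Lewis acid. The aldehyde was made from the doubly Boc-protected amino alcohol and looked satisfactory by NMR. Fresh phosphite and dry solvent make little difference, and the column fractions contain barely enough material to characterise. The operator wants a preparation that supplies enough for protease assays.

Replace the protected amine with an azide, and reduce it after the condensation. Mono-Boc aminopentanal cyclises, and a second Boc group does not rescue the reaction, perhaps because the catalyst removes it. Yields stay at or below 5%, whereas the azide typically allows 60–70%. Phthalimide is a poor substitute, since hydrazine can cleave the phosphonate esters.

1. Treat 5-bromopentan-1-ol with aqueous sodium azide for 18 hours at 80 °C. Small organic azides can explode, so limit the scale, use a shield and never distil them.
2. Take the product into ether and wash away all inorganic azide before any exposure to acid, copper or dichloromethane.
3. Form 5-azidopentanal with Dess-Martin periodinane in dichloromethane, allowing the mixture to warm from 0 °C to room temperature during a 4-hour reaction.
4. Combine it with the carbamate and phosphite at room temperature for 16 hours. Choose catalytic copper(II) triflate in dichloromethane for the phenyl ester, or boron trifluoride etherate in acetonitrile for the 4-acetamidophenyl ester. The 4-chlorophenyl ester is an extrapolation and needs small screening reactions. Pent-4-yn-1-yl carbamate is compatible, provided no added reductant promotes cycloaddition.
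5. Stir the adduct with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature. Supply water to hydrolyse the iminophosphorane, and remove the resin by filtration.
6. Check that the azide absorption has vanished from the infrared spectrum. Use NMR and mass spectrometry to verify both aryl esters and any alkyne.
7. Set the scale from your own pilots, including the reduction, because the quoted yields rest on few examples and describe only the condensation. Starting moles equal required moles divided by the product of the fractional yields.
8. Characterise inhibition by progress curves and jump dilution, and include inhibitor-pretreated controls when labelling. Even a reversible inhibitor can sometimes leave a band on a denaturing gel.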